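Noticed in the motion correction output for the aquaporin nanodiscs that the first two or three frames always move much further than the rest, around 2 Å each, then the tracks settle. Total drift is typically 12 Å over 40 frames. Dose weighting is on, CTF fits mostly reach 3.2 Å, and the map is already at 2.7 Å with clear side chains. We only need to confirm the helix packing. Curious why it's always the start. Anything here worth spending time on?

No, nothing here needs your time. That is normal beam-induced motion, and 12 Å over 40 frames with a fast start is unremarkable. A 2.7 Å map with clear side chains is already well beyond what you need for helix packing.

It happens at the start because the ice is frozen under stress. During plunging, the water and the support change volume by different amounts and at different times, leaving the film in each hole strained. The first few electrons per square ångström let the ice relax, so it bends or domes and carries the particles with it. Initial charging probably contributes too. Once that stress is spent, only slower movement remains, and each new hole repeats the pattern because it has its own stress to release.

Motion correction removes the shifts between frames, but it can't undo blur within a frame, so you lose some high-resolution signal from the least damaged part of the exposure. The early frames still carry useful contrast for alignment, so leave them in and keep dose weighting on. The 3.2 Å CTF fits are no concern either, since they only show how far Thon rings can be fitted in individual micrographs and don't cap the map's resolution.

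I'd go straight to the model. Dock a known aquaporin structure or a prediction, check the hand of the map, and run real-space refinement with secondary structure restraints. Use the bulky aromatics and the two NPA motifs to confirm the register, then look at the helix contacts within and between monomers.

If you later want waters or finer lipid detail, Bayesian polishing in RELION or reference-based motion correction in cryoSPARC reweights those early frames and often gains a tenth of an ångström or two. Keep the raw movies so that option stays open.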